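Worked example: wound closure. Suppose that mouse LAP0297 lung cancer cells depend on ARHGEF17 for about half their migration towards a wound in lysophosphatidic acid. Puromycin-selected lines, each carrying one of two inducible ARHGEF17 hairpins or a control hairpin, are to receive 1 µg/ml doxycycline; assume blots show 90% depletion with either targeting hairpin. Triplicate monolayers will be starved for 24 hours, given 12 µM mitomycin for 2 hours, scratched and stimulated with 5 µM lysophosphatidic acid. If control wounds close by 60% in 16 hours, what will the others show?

If half the migration needs ARHGEF17 and I remove 90% of the protein, a proportional response gives 60% × (1 − 0.5 × 0.9), or 33% closure. Before accepting that, I want to see whether anything else in the procedure would shift it.

The hairpins could silence other genes. To mimic this result, though, two different sequences would each have to hit a migration gene with a similar effect, while the control hairpin did not. That is unlikely, and the dependence on ARHGEF17 is already given. An additional off-target effect would most likely show as disagreement between the two lines.

Doxycycline does more than induce the hairpin, since it can inhibit mitochondrial translation and matrix metalloproteinases. At 1 µg/ml I expect modest mitochondrial effects and little protease inhibition. The control line receives it too, and has also been through puromycin selection, so those effects are already included in its 60% closure.

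Mitomycin damages DNA as well as stopping division, and after a day of starvation it could stress the cells. However, 12 µM is about 4 µg/ml, a moderate dose for a two-hour pulse. It would have to harm depleted cells selectively and substantially within 16 hours to change the comparison, and nothing here suggests that it would. The controls' closure shows that the cells tolerate the treatment and scratching and remain motile, while blocking division makes closure a cleaner measure of migration.

I therefore expect both ARHGEF17 hairpin lines to close about 30 to 35% of the wound at 16 hours, a little over half the control value, leaving roughly two thirds of the gap open. I would keep doxycycline present through starvation and migration to maintain depletion, and read matching reductions in the two lines as the expected loss of ARHGEF17-dependent migration.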